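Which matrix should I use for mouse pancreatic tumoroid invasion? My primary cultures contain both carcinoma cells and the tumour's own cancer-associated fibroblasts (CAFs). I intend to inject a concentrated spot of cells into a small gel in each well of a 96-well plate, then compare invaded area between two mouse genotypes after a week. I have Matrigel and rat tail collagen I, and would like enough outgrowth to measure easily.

Most people would start by adding collagen, since Matrigel with ordinary serum medium tends to give small tumoroids that stay put. In head and neck cultures containing their own CAFs, however, dense spots inside small collagen-enriched gels contract and destroy the gel in about five days. No safe collagen dose has been defined. Shrinkage in your plates could pass for a genotype effect.

I would get the invasion from the medium instead.

1. Mix complete Endothelial Cell Growth Medium 2 at 1:1 with CAF-conditioned DMEM/F12 containing 10% serum. Expand your cells in this too, as endothelial medium alone gives spheroids without CAFs on plastic. Don't let those flasks sit indefinitely, because they eventually contract even in the mixture.
2. Put 30 µL of pure 4 mg/mL Matrigel in each well of an imaging plate and let it set for two hours.
3. Spot 5,000 cells at one point on the surface. If you need them embedded, instead add another 10 µL of Matrigel and inject the cells in 5 µL into its centre before it sets.
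4. Feed with the 1:1 mixture.

This holds for seven days with surface-spotted head and neck cells. Mouse pancreas and injection go beyond that, so confirm invasion and intact gels over a pilot week.

If you need collagen fibres specifically, first seed both your intended mixture and pure Matrigel, with cell-free gels alongside. Use your assay medium and photograph whole gels daily for the full week. If only seeded collagen gels shrink or tear, drop collagen or finish before they start. If cell-free gels fail, fix the preparation. If seeded Matrigel also contracts, shorten the assay. If collagen gels hold while both cell types grow, keep them and recheck each isolate. The photographs reveal contraction without explaining it.

For simply comparing invaded area, start with pure Matrigel and the mixed medium.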